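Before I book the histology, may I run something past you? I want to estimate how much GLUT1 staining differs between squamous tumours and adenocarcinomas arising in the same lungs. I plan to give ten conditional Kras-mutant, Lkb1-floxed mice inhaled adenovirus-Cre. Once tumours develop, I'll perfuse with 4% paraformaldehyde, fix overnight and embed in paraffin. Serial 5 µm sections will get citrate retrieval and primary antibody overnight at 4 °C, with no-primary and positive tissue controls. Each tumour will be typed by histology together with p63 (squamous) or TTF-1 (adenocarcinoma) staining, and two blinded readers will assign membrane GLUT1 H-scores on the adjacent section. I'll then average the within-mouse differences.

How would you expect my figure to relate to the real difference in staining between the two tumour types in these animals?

Typing by p63 and TTF-1, like H-scoring, grew up on formalin-fixed human tumours. It assumes that the markers follow lineage, that membranes are well preserved and that each lesion has one identity. Your fixation provides comparable material, and your no-primary control will reveal endogenous immunoglobulin background if any antibody is mouse-derived. The assumptions about lineage and identity deserve a closer look.

Some adenocarcinomas express p63, and Lkb1-deficient tumours can shift from glandular to squamous differentiation. However, p63 in adenocarcinoma is usually patchy, whereas squamous tumours show strong, extensive staining together with stratification or keratinisation. Since you also use histology and TTF-1, few should be mislabelled. As a rough guide, even if one in ten of your squamous calls were really a typical adenocarcinoma, the difference would shrink by only about a tenth. It would take wholesale misclassification to erase it.

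This model also produces mixed adenosquamous lesions, and forcing these into one class would blur the contrast. They are generally recognisable, though, and adjacent 5 µm sections let you match the regions closely. Recording them separately, or scoring their components separately, deals with that.

I would expect your figure to be a fair estimate of the real staining difference, with squamous tumours showing much stronger membrane GLUT1 and any typing error causing only slight underestimation. Pairing within mice also cancels much of the variation in fixation and staining. Only animals bearing both types will contribute, so you may have fewer than ten pairs, and the result will be in H-score points rather than a fold change in protein. I would go ahead and book the histology.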